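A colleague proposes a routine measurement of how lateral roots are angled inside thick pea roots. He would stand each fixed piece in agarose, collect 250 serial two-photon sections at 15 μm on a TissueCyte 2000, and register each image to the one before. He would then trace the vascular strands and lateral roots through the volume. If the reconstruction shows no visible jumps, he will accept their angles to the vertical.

A lack of jumps would not justify those angles. When this instrument images agarose-embedded tumours, adjacent planes match to around 20 μm while the first and last diverge by up to a few hundred microns. Pea roots may or may not behave that way. If they do, vertical strands would appear inclined. His registration cannot settle the matter, because it treats real sideways growth and image displacement alike.

He should embed 90 μm fluorescent agarose beads around the root and run a full-depth block. All sections of a sphere have a common lateral centre, so matching bead centres in the unregistered planes lets him solve for every plane's offset together. He should plot both coordinates against depth and compare opposite sides of the root.

Offsets too small to affect his angles can be ignored for that block. Differences between sides call for a search for rotation, deformation or stitching errors. For a common shift, subtraction is the first remedy to try, tested on beads set aside beforehand.

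I recommend proceeding with beads in each block, dropping the tissue registration, and confirming the final angles against an independent scan of the intact root.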